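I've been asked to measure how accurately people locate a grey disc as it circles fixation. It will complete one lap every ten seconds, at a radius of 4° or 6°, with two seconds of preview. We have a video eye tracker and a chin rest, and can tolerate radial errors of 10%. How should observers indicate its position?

The obvious choice is a saccade, which would mean trusting a movement to report what was seen. Movements can become inaccurate while seeing is still easy. Saccades to circling targets land inside the orbit well before attentional tracking fails, for reasons that aren't settled.

That shortfall needs speed, though, and seems to follow distance covered per second. Our tolerance means an amplitude of at least 0.90 of the radius, which allows about 9°/s. My faster disc covers 2π × 6 × 0.1, or under 4°/s, where I'd expect about 0.93, against 0.95 for a stationary one.

I'll cue saccades by removing the fixation point, record the landings, and keep the same lap time at both radii.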